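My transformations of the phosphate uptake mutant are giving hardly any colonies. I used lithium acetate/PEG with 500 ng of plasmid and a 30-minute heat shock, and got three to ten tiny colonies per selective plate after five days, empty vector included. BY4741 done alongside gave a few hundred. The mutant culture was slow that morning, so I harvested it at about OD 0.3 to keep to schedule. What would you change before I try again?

I'd change the mutant's growth conditions first. BY4741 shows that the reagents work, the empty vector rules out insert toxicity, and tiny colonies at five days suggest the mutant is struggling on the plates too. If it depends on GAL-driven PHO84, as EY917 does, use 2% galactose without glucose for culture, recovery and selection. Otherwise, provide plenty of phosphate, about 10 mM, and check that the plates cover all its auxotrophies. If it lacks all five phosphate transporters and you need glucose, add 1 mM glycerol-3-phosphate, filter-sterilized, to cultures and cooled plate medium. This supplies phosphorus in an organic form the mutant can still use. Better growth may not mean more transformants, so plate some cells with and without it.

The early harvest probably contributed, since you had fewer cells and they may barely have divided. Start a fresh preculture a day earlier, dilute to OD 0.2 and wait for 0.8, however long those two doublings take. Use about 5 OD units and 1 µg of plasmid per transformation, with freshly boiled carrier DNA.

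Heat sensitivity is the third possibility. Compare 15 and 30 minutes at 42°C, then allow two hours of recovery in suitable rich medium and wash before plating.

To tell these apart, spot dilutions before and after the shock on your plate recipe with the selection lifted. Poor growth in both implicates the medium or stock, a large drop implicates the treatment, and good survival points to competence. For that last case, try electroporation.

Meanwhile, restreak those tiny colonies on suitable selective medium and check them by PCR. You may already have enough transformants.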